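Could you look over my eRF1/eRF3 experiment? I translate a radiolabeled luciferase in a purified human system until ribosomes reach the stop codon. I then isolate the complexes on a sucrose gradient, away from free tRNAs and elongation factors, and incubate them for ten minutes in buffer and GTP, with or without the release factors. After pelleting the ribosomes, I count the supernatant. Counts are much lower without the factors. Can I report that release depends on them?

Yes, the direct comparison is appropriate. Omission tests become misleading when a complete translation mixture runs for hours, because a mismatched aminoacyl-tRNA can apparently decode the stop and yield an extended, active reporter. Dependence then has to be sought as larger, RNase-resistant bands. Your gradient removed the free tRNAs and elongation factors, so the ribosomes have no means of continuing during the assay.

Go ahead with the standard analysis. Divide supernatant counts by total input counts for each tube, and subtract the fraction already free at time zero. Use a puromycin-treated sample to estimate how much label can be released. Repeat with independent preparations of complexes, and report the released fraction with and without factors, together with a confidence interval for the difference. If you want a rate, add early time points, since release may finish well before ten minutes.

The size of omission effects varies among labs, so check your own background with a buffer-only time course. You do not need to redesign this experiment around product length.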